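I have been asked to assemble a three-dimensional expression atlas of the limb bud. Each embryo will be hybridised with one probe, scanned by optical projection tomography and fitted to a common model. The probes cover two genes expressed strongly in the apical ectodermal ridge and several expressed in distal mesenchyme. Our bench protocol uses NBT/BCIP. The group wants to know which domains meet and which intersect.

The routine would be to develop every embryo until it photographs well and then warp it, but a dark ridge disappears from the autofluorescence image, and I need that ridge for landmarks. My instinct says that points placed too deep would push its signal outward and leave a gap. That instinct is wrong. Ridge signal ends up in the mesenchyme, so I would be manufacturing the intersections I was asked to find.

The choice of detection therefore matters most. I will give the two ridge probes a peroxidase-linked antibody and fluorescent tyramide, and keep glutaraldehyde out of those embryos to limit background. For the other probes, I will scan a range of development times and pick one that shows the pattern with no holes in the anatomy.

My reference will be an unstained embryo of the same stage, fixed in 4% paraformaldehyde with 0.2% glutaraldehyde for brighter autofluorescence. I will mark the ridge, the junction with the flank and proportional distances along the axes. Then I will fit a thin-plate spline to the anatomy, inspect it against the reference, and pass the signal through the same warp.

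Each unfamiliar pattern needs about four embryos or more. A voxelwise median will give me a conservative domain, whereas a mean would show more of its extent but favour dark specimens. Neither will cure an inward error that they all share.

How far can I trust the result? Support for the fluorescent fix is only qualitative, and I should expect some overlap to remain. I will map a known ridge-only marker against a known mesenchyme-only neighbour and treat intersections of similar depth as unresolved. Questions about which layer expresses a gene will go to sections or double labelling. Any old dark scans can contribute broad domains, with overlap beside the ridge flagged as probably artefactual.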